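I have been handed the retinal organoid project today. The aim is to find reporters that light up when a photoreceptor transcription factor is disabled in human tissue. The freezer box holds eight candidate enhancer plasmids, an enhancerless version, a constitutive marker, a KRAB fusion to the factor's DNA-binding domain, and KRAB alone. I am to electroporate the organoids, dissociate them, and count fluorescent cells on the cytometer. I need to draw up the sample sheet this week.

What would an irrelevant enhancer do with this fusion? Nothing in the box tells me. If the fusion activates reporters nonspecifically or pushes differentiation generally, most candidates could beat KRAB alone while the enhancerless plasmid sits at zero.

So I need to clone a reference into the same backbone, ideally two. An amacrine enhancer might do, provided it gives countable cells at harvest and our factor controls neither it nor amacrine fate. I must check both points first.

Every reporter then goes on the sheet with each effector, with about four biological replicates, and I will repeat the whole experiment independently. I will take each fold change from the mean percentages of marked cells, fusion over KRAB, and divide the candidate's by the reference's. A hit must rise significantly and give a quotient clearly above 1 in both rounds.

An Engrailed fusion can produce a general lift of two- to fourfold, but I have no basis for assuming that number with KRAB in organoids. Anything that tracks my own reference gets recorded as indistinguishable from background.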